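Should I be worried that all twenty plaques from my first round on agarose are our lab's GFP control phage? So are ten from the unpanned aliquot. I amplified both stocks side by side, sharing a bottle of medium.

Yes. Ten out of ten in the unpanned aliquot means the control phage had taken over before selection, so this round tells you nothing about agarose binding. The likeliest cause is carryover during the side-by-side amplification, through the shared medium or a pipette. A trace can be enough if the control grows faster than the library clones.

The other possibilities are that the library was already contaminated or mislabeled, or that your plating cells or reagents carry the control phage. The second is less likely if plaque counts fell properly with dilution, but it would mean your library could be fine.

You can separate these overnight. Plate host cells with no added phage, host cells with about 100 µL of the shared medium, and dilutions of the original, unamplified library, using fresh materials for everything else. Plaques on the no-phage plate implicate the cells or plating reagents. Plaques from the medium alone implicate the bottle, although a clean bottle doesn't exclude a pipette. Check ten to twenty original library plaques by PCR or sequencing, and if those are GFP too, the problem predates this amplification.

Unless it turns out to be a plating artifact, discard the amplified library and the round one output, since further rounds are unlikely to rescue them. Restart from the original stock if it is clean, or get a new aliquot if it isn't. Replace the opened medium, buffers and PEG, and streak the host afresh. Treat the bench and bleach-tolerant equipment with fresh 10% bleach for ten minutes, then rinse, and clean the pipette barrels too. Ethanol alone is unreliable against phage.

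Next time, amplify the control on a different day, with filter tips and separate aliquots of medium, and run an uninfected culture alongside the library. Before panning, sequence ten to twenty plaques to confirm that they are all different. A GFP-specific PCR on each amplified pool will also catch a recurrence before it costs you a round.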